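A physiologist would expect pieces of rat visceral fat, cultured identically, to answer a hormone identically. Apparently they don't. Angiotensin II lowers the message for a fat-processing enzyme in tissue collected six hours after lights-on, but seems inactive in tissue collected at lights-on, probably because a relay protein is then scarce.

What I take from this reading is that tissue can bring a state into the dish that conceals a real effect. Now for next week's job.

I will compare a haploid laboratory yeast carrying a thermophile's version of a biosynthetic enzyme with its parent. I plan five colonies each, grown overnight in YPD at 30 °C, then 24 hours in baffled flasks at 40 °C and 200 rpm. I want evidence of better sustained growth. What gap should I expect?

I too would be measuring just after a move, while the old physiology may persist. My overnight culture is the donor rat, and my hot flask is the dish. Perhaps enzymes and lipids inherited from 30 °C will support both strains for a while, though that is conjecture. I might see no gap and wrongly shelve the construct.

So I must allow for a benefit that stays hidden for a day or two. Choosing a collection hour won't do here, as the cells need continued growth in the heat. I'll maintain all ten lineages at 40 °C, reading OD600 and resetting to 0.1 every 24 hours for about seven passages. I'll compare the 24-hour densities when both strains have reached a plateau, and extend the series if they haven't.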